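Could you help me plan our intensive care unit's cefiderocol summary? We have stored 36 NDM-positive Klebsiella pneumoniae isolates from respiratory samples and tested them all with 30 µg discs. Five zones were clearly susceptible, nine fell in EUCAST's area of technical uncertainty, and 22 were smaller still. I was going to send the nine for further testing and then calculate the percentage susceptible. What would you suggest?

Send the 22 small-zone isolates along with the nine, and request microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth for all 31. Cefiderocol discs can overcall resistance in NDM producers well below the uncertain range, so your largest group may contain many susceptible isolates. Only retesting can show which are truly resistant.

Leave those 31 uncategorised until the results return. Count the ones inhibited at 2 mg/L or less, provided that is still your current breakpoint, add your five clearly susceptible isolates, and divide by 36. State both methods in the summary.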